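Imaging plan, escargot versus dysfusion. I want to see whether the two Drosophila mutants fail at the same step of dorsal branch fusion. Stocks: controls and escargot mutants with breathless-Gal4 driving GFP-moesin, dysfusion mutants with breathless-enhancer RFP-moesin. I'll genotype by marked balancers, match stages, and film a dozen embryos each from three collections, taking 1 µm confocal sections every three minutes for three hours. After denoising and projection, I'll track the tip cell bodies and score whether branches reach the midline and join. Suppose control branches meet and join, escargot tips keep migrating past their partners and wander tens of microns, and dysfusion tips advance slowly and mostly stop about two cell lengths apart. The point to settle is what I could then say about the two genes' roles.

If this comparison misled you despite normal controls, the first place I would look is the reporter, because only your dysfusion embryos carry the red one. A dimmer or faster-bleaching marker could lose thin filopodia, especially after denoising and projection. That would matter if you were counting protrusions, but you are tracking cell bodies and scoring joining. To create your result, the marker would have to hide two cell lengths of branch or tens of microns of wandering. With the tip cell bodies visible, that is far beyond a likely difference in detection.

The other thing your green controls cannot reveal is whether the red stock, under its own illumination, slows the branches. It would have to arrest most of them to explain your observation. These moesin reporters label actin in the same way and are generally compatible with normal tracheal fusion, and longer-wavelength excitation is usually gentler. A small speed difference is conceivable, but widespread arrest is unlikely. Any labelled balancer siblings in your dysfusion collections would offer a convenient confirmation. Your escargot comparison already uses a matched reporter.

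You could therefore say that both genes are needed for dorsal branch fusion, but that the mutants fail in different ways. Escargot is dispensable for tip motility and is needed for tips to stop and form a stable connection with their partners. Dysfusion is needed for efficient advance and completion of the final approach. Because most dysfusion tips never meet, you cannot exclude a further role in adhesion, and the different behaviours do not establish independent pathways, since escargot could regulate dysfusion alongside other targets. The distinction between overshooting and stalling stands, and you would need matched reporters only to extend it to filopodial behaviour.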